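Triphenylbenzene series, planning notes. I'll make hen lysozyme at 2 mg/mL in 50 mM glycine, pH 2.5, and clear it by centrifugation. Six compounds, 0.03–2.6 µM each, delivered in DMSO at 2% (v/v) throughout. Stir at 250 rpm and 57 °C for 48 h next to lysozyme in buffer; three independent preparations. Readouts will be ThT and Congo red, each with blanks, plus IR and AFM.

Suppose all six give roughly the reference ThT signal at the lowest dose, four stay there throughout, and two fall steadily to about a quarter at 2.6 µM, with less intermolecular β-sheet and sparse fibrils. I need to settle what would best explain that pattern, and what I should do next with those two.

The reference is lysozyme in buffer, whereas every compound sample also contains 2% DMSO, which can affect protein stability and aggregation. For solvent to explain the decrease, though, it would have to differ between the inhibited and uninhibited samples, and it is constant. All six lowest doses, and four entire series, contain the same DMSO and match the reference. These effectively serve as vehicle controls, so DMSO cannot account for a dose-dependent fall confined to two compounds.

The best explanation is that those two inhibit fibril formation, while the other four are inactive over this range. Reduced intermolecular β-sheet by IR and sparse fibrils by AFM support a real loss of amyloid, since neither depends on dye fluorescence. Congo red should agree.

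Lysozyme at 2 mg/mL is about 140 µM, so the top dose provides only one compound molecule per 54 or so protein molecules. That is too little to work by sequestering monomer one-to-one. Action on a scarce species, such as nuclei, oligomers or growing fibril ends, fits much better.

I'll take both compounds forward, beginning with a finer concentration series, extended upwards as solubility allows, to establish the half-maximal concentration and the plateau. I'll keep DMSO at 2% and use three independent preparations again.

Next I'll run time courses beyond 48 h to see whether they delay assembly or reduce the final yield. Parallel seeded reactions will help locate the step: inhibition that disappears with ample seed would point to nucleation, whereas slower initial growth from seeds would point to elongation. I'll also spin down the endpoint samples, measure the remaining soluble protein and examine it by size exclusion to see whether the spared lysozyme stays monomeric or forms oligomers.

Finally, comparing the substituents of the two active compounds with those of the four inactive ones will guide the next analogues.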